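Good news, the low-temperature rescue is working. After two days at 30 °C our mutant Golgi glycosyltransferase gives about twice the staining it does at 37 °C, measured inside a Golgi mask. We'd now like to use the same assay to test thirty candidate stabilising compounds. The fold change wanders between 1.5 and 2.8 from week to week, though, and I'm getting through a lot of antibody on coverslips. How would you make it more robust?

I'd move to 96-well imaging plates, which need only 30 to 50 µl of antibody per well, and normalise within each run.

1. Standardise passage, seeding density and timing, and log the actual incubator temperature.
2. Titrate one antibody lot and freeze aliquots.
3. Include six wells each of vehicle at 37 °C and cells on a parallel 30 °C plate, fixed and stained together, plus wild-type and background controls.
4. Mask on an independent Golgi marker, subtract background, and measure several hundred cells per well at fixed exposure.
5. Express results as a percentage of that run's cold rescue, aiming for a Z′ near 0.5.

Test three doses in triplicate on separate days, with matched DMSO and buffer in the edge wells. Confirm hits with a glycosylation readout, since stabilisers can also inhibit the enzyme. Blot them alongside your 30 °C and 37 °C controls too, as a brighter Golgi could mean either more protein or the same amount better concentrated there.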